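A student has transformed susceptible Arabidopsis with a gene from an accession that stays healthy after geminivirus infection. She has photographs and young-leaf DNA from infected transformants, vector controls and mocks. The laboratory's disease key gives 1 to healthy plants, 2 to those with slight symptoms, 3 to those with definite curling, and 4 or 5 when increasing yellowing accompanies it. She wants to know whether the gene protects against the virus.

Start from how a grade arises. Suppose curling appears above viral load A, and yellowing above a higher load B. Controls exceed B, while the donor, with all its defenses, stays below A. One transferred gene could lower load tenfold and land between them. Those plants are green but curled, so the key cannot grade them below 3. This threshold explanation is unproven, but any persistent symptom can mask a responsive one. A maximum retains only the worse symptom, and a sum dilutes the improvement.

It follows that each symptom needs its own score, from 1 for absent to 5 for severe throughout, assigned blind against same-line mocks. Because the gene is what distinguishes transformants from vector controls, those controls are the proper reference, and matching the donor is unnecessary. Apply Mann–Whitney tests symptom by symptom, adjusting for multiple testing.

To check the premise, obtain the qPCR ratio of control load to line load and see which symptom follows it. Reproducibly lower load plus one reduced symptom in independent lines establishes resistance, albeit incomplete.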